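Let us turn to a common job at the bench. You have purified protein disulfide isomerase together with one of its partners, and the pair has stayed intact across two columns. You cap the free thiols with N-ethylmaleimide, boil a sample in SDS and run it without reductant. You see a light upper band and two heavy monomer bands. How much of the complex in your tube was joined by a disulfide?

Possibly almost all of it. The isomerase's resolving cysteine can apparently stay buried during capping, then sever the link as the protein unfolds. Longer capping will not save you. Your gel estimate, one minus the ratio of nonreduced to reduced monomer, is therefore only a floor. So measure the partners' molar ratio on a reducing gel, and repeat the experiment with the resolving cysteine changed to alanine. Equimolar partners and a much stronger band at the same position suggest lost bonds. Report all three measurements, since mutation can also stabilize transient links.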